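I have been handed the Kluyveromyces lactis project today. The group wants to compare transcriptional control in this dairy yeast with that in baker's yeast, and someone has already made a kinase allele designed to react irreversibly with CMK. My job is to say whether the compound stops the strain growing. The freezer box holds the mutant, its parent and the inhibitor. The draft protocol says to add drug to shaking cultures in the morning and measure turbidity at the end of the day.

By evening I could have missed the effect. In baker's yeast, liquid cultures can start recovering within about one generation, although plates hold them back for days. I will spot matched threefold dilutions of mutant and parent on agar with 10 µM CMK or 0.1% DMSO, then look for mutant-specific inhibition after two to three days at 30°C. In liquid, I will measure substrate phosphorylation at 15 minutes, or try redosing every 20–30 minutes. Other groups' findings vary and my species differs, so I will check plates against broth myself.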